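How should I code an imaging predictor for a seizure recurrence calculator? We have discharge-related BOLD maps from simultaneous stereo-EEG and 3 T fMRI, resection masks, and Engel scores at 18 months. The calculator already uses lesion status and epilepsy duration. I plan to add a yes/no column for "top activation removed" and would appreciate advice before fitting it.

Implanted contacts weaken BOLD signal for roughly 1.75 cm around them, so the activation that matters may not come top. Your "no" would mix patients who had nothing active removed, who tend to fare badly, with patients who lost a lesser cluster, who often fare well. The calculator would overstate the second group's risk.

Threshold positive responses at z > 3.1 and cluster P < 0.01. Retain maps where 0.0813·z1 + 0.6135·(z1 − z2) > 1, with z1 and z2 being the two highest cluster peaks. Then code four levels.

1. The top peak is inside the cavity.
2. It is outside but within 2 cm, and its cluster overlaps the cavity.
3. Its cluster is wholly spared, but another significant cluster is resected.
4. No significant cluster is resected.

Estimate the imaging effect from level 1 versus level 4, allowing for repeated maps per patient. For levels 2 and 3, have the calculator display "imaging indeterminate". This rests on little data and centres disagree, so check outcomes by level, at several thresholds, before anyone uses it.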